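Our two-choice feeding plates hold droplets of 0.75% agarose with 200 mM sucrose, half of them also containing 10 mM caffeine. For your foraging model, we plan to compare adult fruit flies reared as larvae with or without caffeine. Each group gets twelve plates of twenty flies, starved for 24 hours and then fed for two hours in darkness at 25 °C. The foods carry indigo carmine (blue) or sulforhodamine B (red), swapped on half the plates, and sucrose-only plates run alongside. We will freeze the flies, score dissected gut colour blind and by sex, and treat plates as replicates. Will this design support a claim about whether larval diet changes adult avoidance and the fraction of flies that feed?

Caffeine is paired with a dye on every test plate, so a taste for one dye, or red being easier to see in a gut, could look like avoidance. Swapping the colours makes that bias favour caffeine on half the plates and oppose it on the rest, and the sucrose-only plates show its size. Darkness removes visual choice, and blind dissection keeps expectations out of the scoring, so I can set colour aside.

Flies reared on caffeine may be smaller or carry different reserves, so the same 24 hours of starvation could leave them hungrier. Hungrier flies accept more bitter food. That would still be an effect of larval diet on adult avoidance, though, and it would only undermine a narrower claim about taste sensitivity. The sucrose-only plates also show whether the groups differ in willingness to feed when caffeine is absent. A shifted sex ratio could move the group averages, but scoring by sex covers that.

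I next wonder whether a fly could feed and still be scored as empty. It would have to clear all visible dye within the two hours. Starved flies offered 200 mM sucrose generally take substantial meals and hold some in the crop, and dissection reveals small amounts that the abdomen would hide. Gut colour should thus give both the fraction feeding and the choice among feeders.

Finally, flies sharing a plate can influence one another, which treating plates as replicates allows for. With twenty feeders, sampling error in a plate's proportion is at most about eleven percentage points. Twelve plates bring that to roughly three, and to under five for the difference between groups. Plate variation and non-feeders will widen it, but shifts of around fifteen to twenty points should be detectable.

Yes, I am reasonably confident this design will support a claim about whether larval diet changes both adult caffeine avoidance and the fraction of flies that feed. Run it as you have described.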